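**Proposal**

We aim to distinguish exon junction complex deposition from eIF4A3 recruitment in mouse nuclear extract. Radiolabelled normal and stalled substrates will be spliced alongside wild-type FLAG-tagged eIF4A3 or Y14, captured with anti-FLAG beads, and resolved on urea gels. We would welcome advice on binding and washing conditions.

**Review**

Antibody recognition of mouse proteins is no concern, since you capture the tag.

What matters is that your signal must withstand whatever removes the background. It is easy to underrate how much survives rough processing: abundant fluorescent proteins can remain visible after paraffin embedding, probably because a fraction suffices. Your rough step would be detergent, and avoiding it could make recruitment look like deposition.

In human extracts, the closed eIF4A3–MAGOH–Y14 clamp resists 1% Empigen BB uncrosslinked, so even indirectly bound Y14 recovers mRNA, while loosely associated eIF4A3 is removed. I suspect mouse behaves similarly, but check. Split reactions between mild buffer and buffer containing 1% Empigen throughout binding and washing. Y14 should recover normal spliced mRNA in both. Stalled RNA with a 15-nucleotide first exon, too short for deposition, should accompany eIF4A3 only in mild buffer. If both controls behave, use Empigen resistance to score deposition.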